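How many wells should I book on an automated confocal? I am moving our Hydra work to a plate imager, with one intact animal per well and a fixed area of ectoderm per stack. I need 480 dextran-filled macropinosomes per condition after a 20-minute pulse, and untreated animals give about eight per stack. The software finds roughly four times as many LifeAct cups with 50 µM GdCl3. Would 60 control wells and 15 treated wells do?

Best answer: Book 60 wells for each. Divide your target by the control vesicle yield, which gives 480/8 = 60. Fifteen treated wells would probably supply only about 120 vesicles.

Your software is counting an intermediate. Cup number equals initiation rate times lifetime, while vesicle production equals initiation rate times the fraction that close. Cups that stall or abort can crowd a stack without delivering anything. In intact Hydra, this dose markedly increases cups but gives no detectable increase in filled macropinosomes after a 20-minute pulse, and changing microscopes does not alter that. The evidence is limited, so a modest change remains possible.

Release wells only if a cargo pilot shows a gain. Pulse both groups in parallel with 5 µg/ml pHrodo dextran, wash, relax in 2% urethane and image immediately. Urethane is cytotoxic, so load a few wells at a time. Use at least three independent preparations of about ten animals per condition, with animals nested within preparations in the analysis. Have the software count dextran vesicles, and check that count in your first treated batch.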